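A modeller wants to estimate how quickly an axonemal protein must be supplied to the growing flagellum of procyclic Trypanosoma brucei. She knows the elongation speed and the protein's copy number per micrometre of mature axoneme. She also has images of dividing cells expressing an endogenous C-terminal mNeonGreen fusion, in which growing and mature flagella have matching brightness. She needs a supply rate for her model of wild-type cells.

The usual calculation multiplies elongation speed v by mature density d, taking equal brightness as proof of immediate filling. Its flaw is that the fusion's schedule may differ from the native protein's.

Background-subtracted fluorescence per unit length is proportional to occupancy f times the fluorescent fraction m. Dividing new by old gives

R = (f_new / f_old) × (m_new / m_old).

Fast maturation brings the second factor near one. If R is constant during growth, the incorporation rate is then J = v × d × R.

However, f describes the tagged protein. C-terminal tagging may raise f_new by replacing the regulatory 3′ UTR or weakening interactions that postpone entry. R can thus equal one while native J during growth is near zero. How often this occurs is unknown, and averaging cannot reveal it.

She should therefore remeasure R across new flagellum lengths with an N-terminal mNeonGreen fusion that keeps the native 3′ UTR. If both fusions give about one, J ≈ v × d is supported. Otherwise, she should obtain R by antibody staining of wild-type cells.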